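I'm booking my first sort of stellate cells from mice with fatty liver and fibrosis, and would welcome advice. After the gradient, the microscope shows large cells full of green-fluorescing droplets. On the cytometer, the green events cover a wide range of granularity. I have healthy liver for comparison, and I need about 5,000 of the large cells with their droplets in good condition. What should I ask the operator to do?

Ask for a gate with a top edge on side scatter, and collect the medium band. The most granular green cells sound ideal, but usually emerge opaque and uniformly bright, without separate droplets. A fluorescence purity check cannot tell you this has happened.

Have the operator exclude debris and doublets and set the green cutoff above healthy liver and the dim events. Side scatter should be linear, so the bands spread apart, and preferably taken from the 561 nm laser to avoid fluorescence excited at 488 nm.

Bring slides. Sort a little of the medium and high bands, and count 100–200 cells from each under phase contrast and fluorescence. Draw the top edge where opaque cells start to outnumber the rest. This check matters because the approach has had little testing across models and machines.

Plan on roughly half the medium band being intact. For 5,000 good cells, budget 10,000–15,000 events and divide by your measured recovery. Inspect and use them that day, since the opaque proportion climbs in culture.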